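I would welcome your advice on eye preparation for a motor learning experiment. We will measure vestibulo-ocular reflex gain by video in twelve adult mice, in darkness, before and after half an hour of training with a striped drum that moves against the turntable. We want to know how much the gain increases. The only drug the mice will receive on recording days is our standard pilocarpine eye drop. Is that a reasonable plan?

Video tracking in darkness depends on a pupil small enough for the camera to follow, and pilocarpine normally provides that. The exception, known only anecdotally, is the mouse given systemic scopolamine, whose pupil dilates too far despite the drop. In that case you would pilot added brimonidine 0.2%/timolol 0.5% and match the drops across groups. Your mice receive no muscarinic antagonist, so there is nothing extra to counter. Go ahead with pilocarpine alone, on the same schedule for every mouse, and compare gain before and after training as planned.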